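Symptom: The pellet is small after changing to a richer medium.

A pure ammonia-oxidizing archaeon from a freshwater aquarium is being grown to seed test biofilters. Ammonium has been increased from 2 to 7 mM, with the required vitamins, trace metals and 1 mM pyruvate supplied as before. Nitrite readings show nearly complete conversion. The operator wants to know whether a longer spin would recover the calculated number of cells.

Count the uncentrifuged culture first, because the missing cells may never have grown. Peroxide removal depletes pyruvate, and archaea that depend on it can then cease dividing yet continue producing nitrite. Size the present inoculum from the count.

In future batches, provide pyruvate at half the cumulative ammonium concentration or more, meaning 3.5 mM here. Top up any running culture and recount to see whether growth returns. This dose is borrowed from *Nitrososphaera viennensis* and is not an established minimum, so verify it with late counts of your strain.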